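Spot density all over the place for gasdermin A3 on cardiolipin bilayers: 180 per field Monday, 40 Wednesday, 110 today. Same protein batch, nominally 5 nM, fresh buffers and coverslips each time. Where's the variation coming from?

I'd first suspect that your nominal 5 nM is a different concentration each day. That is only a few hundred nanograms per milliliter, so tubes, tips and chamber walls can take much of it, and the loss depends on how long the dilution sits. These are the causes I'd consider, in order.

1. Protein is lost during handling. Thaw a single-use aliquot, spin for 10 minutes at about 20,000 g, and keep intermediates above roughly 500 nM in low-binding tubes. Make the final dilution immediately before use. Fatty-acid-free BSA at 0.1 mg/mL helps, once you've checked it for background and effects on the bilayer.

2. The bilayers differ. Unsaturated cardiolipin oxidizes, residual calcium from fusion masks its charge, and defects trap protein on glass. Store lipid aliquots under argon, standardize vesicle age and glass cleaning, and rinse with EDTA followed by buffer if you use calcium. Check recovery after bleaching each time.

3. Activation or timing varies. If you cleave daily, check each digest on a gel. Fix the incubation time, temperature and rinse volume, and never let air touch the bilayer.

4. Detection drifts. Hold laser power, TIRF angle and threshold constant. Focus in a neighboring field so you don't bleach spots before counting them.

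Start with the images you already have. Dimmer single bleaching steps on Wednesday would point to the optics, while large differences within one coverslip suggest patchy bilayers or poor mixing.

Then make six bilayers together. Give three a fresh dilution and three a dilution that has stood for 30 minutes in your usual tube, and count ten random fields on each. Lower counts with the aged dilution implicate handling, while scatter within each trio implicates the bilayers. If all six agree, compare separate vesicle preps and digests next.

Should some variation persist, run a reference condition each session and compare within days, treating each bilayer as one replicate.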